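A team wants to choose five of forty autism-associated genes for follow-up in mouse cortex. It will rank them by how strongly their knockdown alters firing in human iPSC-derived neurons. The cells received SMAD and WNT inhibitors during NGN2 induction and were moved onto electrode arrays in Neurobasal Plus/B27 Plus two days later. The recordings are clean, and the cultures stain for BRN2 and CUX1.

1. Can this ranking guide cortical experiments yet?

It cannot. Immediate Plus favors posterior identity, and concurrent patterning is weak, so the hits may reflect another neuronal type. Neither firing nor BRN2 and CUX1 excludes this.

2. How should the cultures be remade?

Pattern for four to six days, preferably six, before adding doxycycline. Most importantly, use ordinary Neurobasal with retinoid-free B27 for the first week on the arrays, and introduce Plus afterward.

3. When can genes be chosen?

Choose after repeating the ranking in cultures with widespread FOXG1 and TBR1 and little HOXA1.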